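Why should a membrane keep what it is supposed to let through? In mapping RNA bound to proteins, nitrocellulose should retain only crosslinked complexes, yet some products also retain free RNA. The mechanism is unknown, and a sample that was never crosslinked is needed to estimate the excess.

Materials used to soak up fish mucus also withhold what they should release. Gauze lowers antibody readings, and wipes lower those of another immune protein, probably by binding. Both cases show a handling material selecting molecules for itself.

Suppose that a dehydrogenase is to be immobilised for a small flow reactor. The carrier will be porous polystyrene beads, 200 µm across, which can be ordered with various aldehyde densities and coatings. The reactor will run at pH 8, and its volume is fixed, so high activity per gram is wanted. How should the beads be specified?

A porous solid exposes far more surface than its reactive groups occupy, and weak contacts spread across that surface can amount to firm binding. Polystyrene, like the membrane, may retain material without the intended link. As with the absorbents, the loss will depend on the particular protein. Uptake could thus look excellent while reactor output is poor.

On lignin, another hydrophobic carrier, reducing aldehyde density can sharply cut activity, probably because exposed backbone harms the enzyme more than added bonds. For polystyrene this remains a suspicion. Begin with densely functionalised or hydrophilically coated beads, and test a sparse grade beside them at equal time and loading, such as 5 mg of protein per gram. Lignin's starting value of 1.5 mmol/g is only a rough guide. Quench some beads with borohydride before adding enzyme to detect adsorption, and order the grade with the greatest activity after washing.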